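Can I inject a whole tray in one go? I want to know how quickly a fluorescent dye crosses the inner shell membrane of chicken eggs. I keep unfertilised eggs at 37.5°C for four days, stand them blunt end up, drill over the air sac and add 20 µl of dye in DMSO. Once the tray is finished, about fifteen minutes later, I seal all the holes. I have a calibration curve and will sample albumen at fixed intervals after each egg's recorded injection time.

Your eggs are unfertilised, so go ahead by the tray. Standing upright is a concern when DMSO goes into the air sac above a living embryo at around day 4. Even a few minutes reportedly raises mortality, probably because the embryo floats just beneath the solvent, so those eggs are sealed and laid down one by one. Yours contain no embryo to injure. Inject them all, seal them afterwards, keep their orientation consistent, and time each sample from that egg's own injection, just as you planned.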